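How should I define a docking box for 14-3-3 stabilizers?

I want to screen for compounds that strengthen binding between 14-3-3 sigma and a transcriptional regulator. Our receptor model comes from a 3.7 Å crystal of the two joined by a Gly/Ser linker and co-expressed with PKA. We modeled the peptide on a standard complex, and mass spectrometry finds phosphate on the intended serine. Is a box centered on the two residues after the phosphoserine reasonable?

Trace the chain from the folded domain to the phosphate before defining any box. PKA may also phosphorylate a linker serine just upstream of your arginines, and that segment can bind in reverse. Your docking pocket would then be lined with the wrong residues. Mass spectrometry shows that your site is modified, but cannot show that it occupies the groove.

List the tail's serines and threonines and calculate peptide-free maps. Starting at each nearby conserved C-terminal tryptophan, symmetry mates included, count residues along the density. Allow at most about 3.5 Å of reach per residue between alpha carbons. A short distance alone settles nothing, but a continuous connection too short to hold your intended count points to the linker. Refine each feasible site both ways with identical settings, and compare omit maps and geometry in every groove.

Evidence for this artifact is limited, and your model may well hold up. If it does, that box is reasonable. If you cannot tell, first get a structure with a synthetic phosphopeptide or a linker free of serine and threonine.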